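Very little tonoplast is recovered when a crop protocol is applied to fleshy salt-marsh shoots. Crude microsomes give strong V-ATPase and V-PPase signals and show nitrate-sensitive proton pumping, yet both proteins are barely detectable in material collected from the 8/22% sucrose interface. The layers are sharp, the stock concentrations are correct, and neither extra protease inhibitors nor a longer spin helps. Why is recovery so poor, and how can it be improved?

The likeliest explanation is that this tonoplast passes through 22% sucrose. Crop protocols assume it is the lightest membrane, but in Salicornia bigelovii shoots it bands at an estimated 26 to 31% (w/w). Not all halophytes share this, so measure it in your species. Active microsomes show that extraction works, and losing both pumps points to the membranes going elsewhere.

First, repeat the separation and keep everything, including the load zone, both layers, the interface and the pellet. Blot the same proportion of each beside the input. V-PPase is the better tracer because it is integral, whereas the V-ATPase head can detach. Then match the result to these causes:

1. The vesicles are denser than expected. Signal will be below the interface or in the pellet. Run a continuous 10 to 45% gradient overnight at about 100,000 × g, locate the peak and measure its sucrose concentration. Choose steps that closely bracket it. If you cannot calibrate first, 22% over 34% for two to three hours is a reasonable starting guess. Collect between those layers, keeping the rest until assayed.
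2. The vesicles are aggregated. This also puts signal in the pellet, but on the continuous gradient it follows clumps or chlorophyll. Salts and mucilage from fleshy shoots encourage this. Use 4 to 5 mL of buffer per gram, wash the microsomes in low-salt buffer with osmoticum and 2 mM EDTA, disperse them in a glass homogenizer and load less.
3. The vesicles are unusually light. Signal will remain in the load zone or 8% layer. Load in a sorbitol buffer directly over the cushion, omitting the 8% step.

A denser cut will admit more ER, Golgi and plasma membrane, so check BiP and plasma membrane H⁺-ATPase, and choose fractions by nitrate-sensitive pumping as well as yield. Dilute collected bands at least fourfold before pelleting, since residual sucrose can keep vesicles from sedimenting and cause a loss of its own.

If no cut is clean enough, washed microsomes assayed with vanadate and azide will serve for many transport experiments. When purity is essential, isolate intact vacuoles from protoplasts and accept the lower yield.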